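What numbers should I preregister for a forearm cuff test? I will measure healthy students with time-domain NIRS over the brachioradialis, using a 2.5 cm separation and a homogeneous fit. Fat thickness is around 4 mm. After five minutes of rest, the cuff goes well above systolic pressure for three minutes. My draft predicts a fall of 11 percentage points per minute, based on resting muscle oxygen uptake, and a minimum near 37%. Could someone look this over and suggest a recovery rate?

Best answer: Change the fall to about 4 points per minute and the minimum to about 58%.

Your draft resembles what a clinical continuous-wave oximeter can show. Displayed saturation depends on the tissue sampled and the algorithm, and an oxygen uptake calculation includes neither. Nor should you assume that time-domain readings drop faster because they can reach deeper. A homogeneous fit still blends muscle with quieter skin and fat, while continuous-wave devices depend on scattering assumptions. Either could contribute to the difference, but the cause is unproven.

I would write the plan this way:

1. Anchor the prediction to your kind of instrument, spacing and muscle. Expect a baseline around 70% and an initial decline of roughly 3 to 5 points per minute, with plenty of individuals outside that band.

2. State the arithmetic: 70 − 4 × 3 = 58%, assuming the early slope continues. Predict a rebound of about 1 point per second that overshoots baseline.

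3. Keep your fixed cuff time. Waiting for a borrowed target such as 40% would take over seven minutes.

4. Mark the same muscle in everyone and log fat thickness, since even neighbouring forearm muscles give different rates.

5. Define desaturation as the slope over the first minute, and reoxygenation as the slope from deflation until the trace crosses baseline.

6. Verify occlusion by loss of the finger pulse or blood flow signal. A gentle decline alone is no reason to reject a run.

7. If you add another oximeter, plot the between-device difference against the mean across the whole test before pooling. Look for readings stuck at the display limits too. Similar baselines can hide very different minima.

The evidence behind these values is limited to young adults and little variety in hardware, and it does not say which technology is more accurate. Run a few pilots before you submit.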